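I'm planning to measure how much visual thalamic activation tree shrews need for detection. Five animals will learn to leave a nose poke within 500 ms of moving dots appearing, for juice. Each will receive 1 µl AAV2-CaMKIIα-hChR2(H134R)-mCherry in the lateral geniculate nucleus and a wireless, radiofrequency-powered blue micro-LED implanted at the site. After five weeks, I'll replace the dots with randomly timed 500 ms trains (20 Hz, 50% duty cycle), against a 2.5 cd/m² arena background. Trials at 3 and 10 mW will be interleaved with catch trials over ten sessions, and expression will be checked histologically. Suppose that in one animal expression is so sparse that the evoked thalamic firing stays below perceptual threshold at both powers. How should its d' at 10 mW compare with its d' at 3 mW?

If thalamic firing is imperceptible at both powers, this animal can only beat chance by sensing something else about the implant.

Stray light is my first candidate, since a glow reaching the retina would grow with power. But the LED is buried deep, and blue light falls roughly tenfold per millimetre or so of perfused brain. Many millimetres separate it from the eyes, and whatever remains must be noticed against a lit background by a cone-dominated retina. I think that unlikely unless the implant has an exposed indicator or a light path to the surface.

Heat or radiofrequency switching could also provide a cue. The stronger train delivers about 2.5 mJ of light, plus electrical losses, so I'd roughly expect local warming of a degree or so. That may nudge firing, but is unlikely to produce a percept prompting withdrawal within 500 ms. Switching would need to be audible or otherwise noticeable, and nothing here suggests that.

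I therefore expect d' to be about zero at both 3 and 10 mW, with no reliable difference and hit rates matching catch-trial false alarms. If d' did rise with power, I'd check for leaked light or sound.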